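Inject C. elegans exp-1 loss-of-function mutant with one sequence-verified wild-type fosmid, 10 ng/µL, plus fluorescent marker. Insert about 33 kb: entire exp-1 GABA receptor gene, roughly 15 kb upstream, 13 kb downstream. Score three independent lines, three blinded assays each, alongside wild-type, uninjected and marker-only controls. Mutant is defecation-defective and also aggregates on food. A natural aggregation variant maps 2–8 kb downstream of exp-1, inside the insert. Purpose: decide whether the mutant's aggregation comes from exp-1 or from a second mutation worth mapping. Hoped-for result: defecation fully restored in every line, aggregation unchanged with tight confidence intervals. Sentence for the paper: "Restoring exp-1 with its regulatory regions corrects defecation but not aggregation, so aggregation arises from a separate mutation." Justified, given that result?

I need the failure to rescue aggregation to mean that exp-1 was restored where it matters and made no difference. Sequence verification and corrected defecation would dispose of a broken construct. The marker-only control covers marker effects, while blinding and tight intervals make biased scoring or a missed large effect unlikely.

But is the fosmid equally able to rescue both phenotypes? Defecation needs EXP-1 in enteric muscle, whereas I'd expect an effect on aggregation to arise in neurons. Normal defecation therefore tells me that enough receptor reached the muscle. It says little about expression in the cells controlling aggregation.

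Do the generous flanks close that gap? They include the interval containing the natural variant, which is encouraging. Yet that interval only locates a difference between strains. It doesn't define all the sequence required for expression, and an element there could depend on more distant DNA or its chromosomal setting. If anything, an aggregation variant so close to exp-1 makes me more reluctant to dismiss the gene.

The injected animals also differ from wild type in how they carry exp-1. Injection normally yields multicopy extrachromosomial arrays, which are mosaic and can be overexpressed or silenced differently across tissues. Muscle contraction might tolerate a receptor dose that leaves a neural circuit abnormal. Three lines protect me against one odd array, but all share the same insert and delivery method, so all could fail for the same reason. The marker wouldn't reveal this, since it uses its own promoter.

I could thus get exactly the hoped-for result whether aggregation comes from a second mutation or from exp-1 itself, and mapping could mean chasing a mutation that doesn't exist. Repairing the lesion in the chromosome separates these explanations because it restores native dosage and regulation while retaining the background. If aggregation disappears, the exp-1 lesion was required. If it persists in independent repaired lines, a second mutation is worth mapping.

So the sentence isn't justified. I'd write, "An exp-1 fosmid rescued defecation but not aggregation, leaving the cause of aggregation unresolved," and repair the endogenous allele by CRISPR before starting any mapping.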